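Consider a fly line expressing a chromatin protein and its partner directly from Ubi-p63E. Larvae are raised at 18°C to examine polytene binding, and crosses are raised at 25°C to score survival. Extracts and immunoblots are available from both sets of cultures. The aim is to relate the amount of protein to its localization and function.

Steady-state abundance equals synthesis rate divided by the removal rate constant. Cooling preserves abundance only if both change proportionally, which nothing guarantees. Indeed, Ubi-driven MSL1 and MSL2 at 86Fb can rise at 18°C, opposite to GAL4/UAS, though other constructs need testing.

An unsaturated band scales with abundance times material loaded. Hence R = (band/loading control at 18°C) / (band/loading control at 25°C) estimates the abundance ratio in matched tissue. If R reliably exceeds one across independent rearings, the spreads represent a higher dose. Confirm localization and survival at one temperature before combining them.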